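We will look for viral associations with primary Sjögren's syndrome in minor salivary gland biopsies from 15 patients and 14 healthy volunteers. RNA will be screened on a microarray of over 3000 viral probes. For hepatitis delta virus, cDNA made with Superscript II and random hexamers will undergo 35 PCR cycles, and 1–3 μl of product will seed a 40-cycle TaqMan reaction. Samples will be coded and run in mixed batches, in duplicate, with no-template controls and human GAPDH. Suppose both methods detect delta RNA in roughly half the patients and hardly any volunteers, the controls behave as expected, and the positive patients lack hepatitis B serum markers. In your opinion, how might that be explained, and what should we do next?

With 75 cycles and an open-tube transfer, we should first consider stray amplicons. But contamination would have to favour patients across coded, mixed batches, spare the blanks and also appear on an array independent of that PCR. That is very unlikely.

Next, what do our methods assume? Routine reverse transcription suits accessible RNA, whereas delta RNA is a GC-rich, tightly paired circle. That could cost us weak positives, but would not create a patient-specific signal.

Delta testing also grew up around liver disease and serum, where the virus travels in a hepatitis B envelope. Inside a cell, it needs no such help, because host polymerase copies its RNA. Gland tissue could therefore retain it without hepatitis B markers.

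We should read this as real delta RNA associated with Sjögren's syndrome, probably persisting locally without active hepatitis B. Entry could have involved an occult or vanished hepatitis B infection, or another helper, and causation remains open. Next we should sequence products from fresh extracts, localise delta antigen and RNA in sections, and seek antigenomic RNA as evidence of replication. We should also test for hepatitis B DNA, serum delta RNA and delta antibodies, then examine an independent cohort including non-Sjögren's dry-mouth controls.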